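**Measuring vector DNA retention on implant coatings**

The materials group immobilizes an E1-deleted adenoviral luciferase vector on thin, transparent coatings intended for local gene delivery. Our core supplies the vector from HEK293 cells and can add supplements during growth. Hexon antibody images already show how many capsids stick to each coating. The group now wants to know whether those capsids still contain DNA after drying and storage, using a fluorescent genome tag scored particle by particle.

1. Have the core label with 5-vinyl-2′-deoxyuridine (VdU). This choice decides the experiment. The customary 5-ethynyl-2′-deoxycytidine (EdC) gives no useful adenoviral labeling in HEK293 cells, so full capsids would probably appear empty. Kinase selectivity is the suspected cause, but it is unproven.
2. Obtain acridine orange–6-methyl-tetrazine (AO-6MT). It slips between base pairs, which greatly speeds its copper-free reaction with VdU. Conventional tetrazine dyes have failed at this task.
3. Request a pilot in the core's own cells, with up to 50 µM VdU from 16 to 20 hours after infection. Treat coverslips with 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10, and 0.5% Triton X-100 for 5. Immunostain viral DNA-binding protein (DBP) in far-red and follow step 7. DBP compartments should be brighter with VdU than without it. Dark compartments beside a working positive control suggest failed incorporation.
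4. For the batch, supply VdU from hour 4 until harvest, because capsids preferentially receive late-replicated DNA. Compare infectious yield with an unlabeled culture to detect any cost of labeling.
5. Apply purified vector to the coatings, and to polylysine glass as a fresh reference. At each time point, fix and quench as above. Skip heating, since the probe stains particles without it.
6. Detect hexon with a red or far-red secondary, because acridine orange occupies the green channel.
7. Cover samples with freshly prepared 50 µM AO-6MT in PBS and hold them at 37°C for 4 hours.
8. Set thresholds using unlabeled vector stained identically on each surface, since coatings may contribute background.
9. Calculate the labeled fraction as AO-6MT-positive hexon spots divided by total hexon spots. Compare stored and freshly loaded samples of the same coating. Some particles may never have been labeled, so a dark capsid alone does not prove DNA loss.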